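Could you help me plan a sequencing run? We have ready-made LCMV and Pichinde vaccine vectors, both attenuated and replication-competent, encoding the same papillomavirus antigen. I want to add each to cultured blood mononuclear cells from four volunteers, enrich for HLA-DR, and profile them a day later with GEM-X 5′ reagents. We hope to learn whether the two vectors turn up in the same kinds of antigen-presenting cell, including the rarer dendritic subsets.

Your data will come from RNA that is reverse transcribed inside droplets, tagged by cell and then assigned to known genes. Although arenavirus transcripts have no poly(A) tail, the supplied oligo-dT chemistry captures them. How it does so is unknown, but it means you can skip the primer design that looks necessary on paper.

1. Split each volunteer's cells into LCMV, Pichinde and mock cultures. Use a multiplicity of 1, replace the medium after 5–6 hours, and harvest at 24 hours.
2. Enrich as planned. Among roughly 3,000 sequenced cells, expect only dozens from each rare dendritic subset.
3. Make the libraries without altering the kit, and aim for at least 30,000 reads per cell.
4. Extend the human reference with each vector's four viral genes and the shared transgene. Align everything to it, mocks included. This is the essential change, since a human-only reference leaves viral reads uncounted.
5. Score a cell as positive when any vector gene appears. Divide positives by total cells for each volunteer, vector and cell type.
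6. Verify that mocks are negative. Then look at empty droplets and lymphocytes from exposed cultures, because mocks contain no free viral RNA to warn you about. If there is appreciable background, try a stricter threshold first.

Anticipate signal in around a third of monocytes, a tenth to a third of dendritic cells, and about 1% or fewer of lymphocytes. Volunteers will differ widely.

A positive cell could be productively infected, abortively infected or holding engulfed particles, and some infections may be missed. True infection rates would call for a comparison with flow cytometry for a viral protein on a parallel aliquot. Should sequencing fall far below that, try more depth and then custom primers, which might detect more.

For your question, go ahead with the stock kit and compare the two vectors by the fraction of each cell type containing their RNA.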